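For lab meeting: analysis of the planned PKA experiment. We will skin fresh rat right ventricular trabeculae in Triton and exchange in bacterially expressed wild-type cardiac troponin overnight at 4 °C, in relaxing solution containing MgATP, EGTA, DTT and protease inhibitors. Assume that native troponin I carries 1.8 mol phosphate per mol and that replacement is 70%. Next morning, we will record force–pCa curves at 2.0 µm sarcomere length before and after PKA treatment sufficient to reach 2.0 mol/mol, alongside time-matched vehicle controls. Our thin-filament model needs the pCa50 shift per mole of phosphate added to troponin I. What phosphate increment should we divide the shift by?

Bacterially expressed troponin is unphosphorylated, so replacing 70% of the native complex gives a nominal baseline of 0.30 × 1.8 = 0.54 mol/mol. Reaching 2.0 would then add 1.46 mol/mol. This calculation assumes that neither pool gains or loses phosphate overnight.

Triton removes membranes and most soluble enzymes, but some kinases and phosphatases remain bound to the myofilaments, and the exchange solution contains no specific inhibitor of either. Phosphatase activity has a bounded effect: even complete dephosphorylation of the remaining native troponin I would only raise the increment from 1.46 to 2.0.

Kinase activity could matter much more. The solution supplies MgATP and fresh unphosphorylated substrate for many hours. EGTA suppresses calcium-dependent kinases but not PKA, and cooling to 4 °C slows catalysis without stopping it. How much activity survives in these trabeculae is unknown. For illustration, if the incorporated troponin acquired 1 mol/mol overnight, the baseline would be 1.24 and the increment 0.76, so dividing by 1.46 would understate the shift per phosphate almost twofold.

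The vehicle controls correct for rundown during the measurements, but they share the overnight incubation, so their force curves cannot reveal this error. Nor does reaching 2.0 mol/mol help, since a saturated endpoint says nothing about the starting value.

The increment therefore cannot be fixed from the stated numbers, and using 1.46 risks substantially biasing the model. Phosphorylation should be measured in trabeculae taken through the same exchange, for example by quenching the vehicle controls and resolving the zero-, mono- and bisphosphorylated forms of troponin I on Phos-tag gels. The vehicle-corrected pCa50 shift should then be divided by 2.0 minus that measured value.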